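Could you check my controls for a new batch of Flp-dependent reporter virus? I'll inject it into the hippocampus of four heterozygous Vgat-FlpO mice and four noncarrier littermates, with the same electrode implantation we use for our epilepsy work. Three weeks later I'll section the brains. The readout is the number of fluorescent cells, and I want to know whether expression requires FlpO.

Your noncarriers are the right control. This line needs extra care when seizures are being attributed to interneuron ablation, because about half the carriers in an affected colony seize after injection and implantation alone. Your readout, however, is fluorescence. A seizure cannot supply FlpO to a mouse that lacks the gene, so background epilepsy has no bearing on your question.

Confirm the genotypes, then give both groups the same virus lot at the same dose, volume and coordinates. Use the dose intended for later experiments, since leaky expression can depend on it. Perfuse everyone at three weeks and process the sections together. Check that each needle track reaches the hippocampus, so that a missed injection does not pass for a clean negative.

Image matched sections with identical settings and count cells blind to genotype. Substantial labeling in noncarriers means that the batch expresses without FlpO. If carriers label well and noncarriers are essentially blank, accept the batch as FlpO-dependent and use it.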